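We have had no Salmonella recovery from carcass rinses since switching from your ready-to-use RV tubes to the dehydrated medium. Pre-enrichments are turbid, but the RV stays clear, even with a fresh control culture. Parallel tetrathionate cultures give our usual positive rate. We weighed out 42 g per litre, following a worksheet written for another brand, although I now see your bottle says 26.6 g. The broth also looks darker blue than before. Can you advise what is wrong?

Your RV is almost certainly too concentrated. At 42 g per litre instead of 26.6 g, it is about 1.6 times the intended strength, and the extra magnesium chloride and malachite green will inhibit Salmonella itself. That fits the darker colour, the failed control and the normal tetrathionate results. Brands differ in formulation, particularly in the hydration of the magnesium chloride, so their weights are not interchangeable.

1. Discard the batch and make a fresh one at 26.6 g per litre of purified water, warming gently to dissolve it. Dispense 10 mL volumes and autoclave as the label directs, typically at 115°C for 15 minutes. Check that the worksheet's cycle matches ours too.
2. Check the cooled pH against the label, usually 5.2 ± 0.2. The colour should now resemble the ready-to-use tubes.
3. Before using it for samples, inoculate a tube with 10 to 100 CFU of your Salmonella control, alongside a ready-to-use tube if you have one left. Incubate at 41.5°C, or your method's specified temperature, for 24 hours and streak on XLD. Judge by the plates, since turbidity in RV can be slight. An E. coli control should be largely suppressed.
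4. Resume testing with 0.1 mL of pre-enrichment per 10 mL of RV, and correct the worksheet so that it names the product as well as the weight.

If the control still fails at the correct strength, check for overheating during sterilisation or incubation, then send us the lot number, pH and preparation details. Ready-to-use tubes will keep you running in the meantime.

Please treat all RV results since the switch as invalid. Confirmed positives from tetrathionate stand, but the negatives rest on a single broth and should be reviewed with your quality manager. Pre-enrichments refrigerated for no more than 72 hours can be transferred again if your method allows, so save any that you still have.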